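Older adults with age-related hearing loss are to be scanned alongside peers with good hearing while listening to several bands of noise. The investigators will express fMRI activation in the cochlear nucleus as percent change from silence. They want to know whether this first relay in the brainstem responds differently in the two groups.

Measured activation averages selected voxels within a boundary, so any group difference inherits two choices. For the colliculus in one-sided tinnitus, changing both can remove significance, with the boundary the likelier driver. The cochlear nucleus may or may not behave similarly, and one analysis cannot tell you.

Changing both together confounds them. Hence, first compare template boundaries with individual ones drawn blind to group, holding selection and model steady. Then hold the boundary and compare fixed with per-band voxels. Assert a hearing-loss difference only when its size agrees throughout, with suitably tight confidence intervals.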